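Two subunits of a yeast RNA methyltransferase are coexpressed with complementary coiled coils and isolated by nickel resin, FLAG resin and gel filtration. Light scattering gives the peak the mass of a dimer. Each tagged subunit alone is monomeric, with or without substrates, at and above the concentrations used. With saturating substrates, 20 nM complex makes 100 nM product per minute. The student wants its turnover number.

Question 1. When can such a purification give a misleading rate?

It can mislead when one subunit forms a stable homodimer that accompanies a weak heterodimer through the columns. Composition must then be measured before activity is assigned.

Question 2. Does that concern apply here?

It does not. Both tagged subunits stay monomeric on their own, even with substrates, so there is no competing homodimer. The dimer peak can be taken as heterodimer.

Question 3. What is the turnover number?

Divide the rate by the complex concentration as usual. The tethered enzyme turns over 100/20 = 5 times per minute.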